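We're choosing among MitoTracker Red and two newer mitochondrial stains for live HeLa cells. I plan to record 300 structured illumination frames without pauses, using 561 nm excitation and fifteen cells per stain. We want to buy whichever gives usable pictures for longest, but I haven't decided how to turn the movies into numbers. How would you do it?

Start from the fact that your labels have the whole recording in which to move. Anything that remains detectable after straying gets attributed to the place where you put it. A tracer injected into the mouse cerebellum, for instance, can reach a nearby group of neurons, probably along a fibre tract, and their connections then appear on the cerebellar map.

Your route is different, but the misattribution is similar. Illumination injures mitochondria, and MitoTracker Red escapes to the endoplasmic reticulum and glows there. Averaging over the cell would count this as surviving stain, or even as a gain, and you might buy the leakiest product.

I would match starting brightness and illumination, then segment mitochondria in every frame, using one automatic threshold rule for all three stains. Check that the masks retain dim mitochondria and omit reticulum. Plot mitochondrial and whole-cell means together, each background-subtracted and divided by its first value. Give separate scores for signal outside the masks and for frames to 25% widening. Choose by frames to 20% mitochondrial loss and final retention, making sure that the order survives modest threshold changes.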